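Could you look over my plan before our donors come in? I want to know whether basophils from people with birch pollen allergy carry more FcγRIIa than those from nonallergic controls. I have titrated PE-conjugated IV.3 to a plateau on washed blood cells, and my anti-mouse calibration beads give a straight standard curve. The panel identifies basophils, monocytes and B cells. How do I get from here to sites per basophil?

At saturation, IV.3 also binds FcγRIIb, which dominates on basophils and could substantially inflate your counts. Block it in every measurement tube. To cells on ice in azide buffer, add Human TruStain FcX, then unlabeled aglycosylated anti-FcγRIIb 2B6 (N297Q) at 10 µg/mL. After about 15 minutes, add saturating IV.3 and your panel without washing. Stain for 20 minutes, wash cold and calibrate. Fc block alone will not prevent this binding. Findings differ between laboratories, so check that 2B6 brings B cells near background while sparing monocytes, and that FcX preserves detection.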